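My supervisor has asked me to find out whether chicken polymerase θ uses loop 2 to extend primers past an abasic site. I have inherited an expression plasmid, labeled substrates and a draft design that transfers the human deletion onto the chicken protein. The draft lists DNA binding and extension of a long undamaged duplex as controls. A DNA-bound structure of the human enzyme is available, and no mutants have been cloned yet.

What would an inactive mutant tell me? It would show that something in the removed stretch matters, but that could be a single hinge residue. The customary loop 2 boundaries can take out an arginine that holds the primer, so I need constructs that separate this contact from the body.

The drafted controls cannot do that. A polymerase can bind DNA normally and still assemble its active site badly. It might also tolerate a missing primer contact on a long duplex and fail only at a lesion.

First, I will map both endpoints onto the human structure and mark nearby DNA contacts, checking the alignment for conserved arginines and lysines at the edges. Second, I will place my main deletion within the disordered, variable interior, keeping everything I marked. My claim about the loop will rest on that construct.

Third, I will pair the drafted deletion with an add-back restoring only the suspect residue. If the chicken alignment leaves no clear suspect, I will shorten the deletion from each end separately. Fourth, I will change each suspect to alanine in otherwise intact protein.

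Finally, I will run them all beside wild type on the abasic template over a thousandfold enzyme range, noting how much of each gives equal bypass. A single generous dose could hide a large defect.

If the interior deletion and add-back are active and the point mutant is impaired, I will attribute the defect to the hinge and call the body dispensable in this assay. If the interior deletion is folded but impaired, the body probably contributes, and I will mutate its conserved residues together in case they are redundant.

The evidence for rescue by this arginine is limited to hairpin extension in another species, so I cannot assume it holds for bypass. Any other loop or activity will need its own comparison.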